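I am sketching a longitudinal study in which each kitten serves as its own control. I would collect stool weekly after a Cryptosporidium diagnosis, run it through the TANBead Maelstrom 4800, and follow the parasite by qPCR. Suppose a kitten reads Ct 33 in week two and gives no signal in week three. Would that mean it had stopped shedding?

Most people would rerun the extract, but that repeats any inhibition. Direct cat extracts on this machine can run six cycles late, enough to hide continued shedding. I'll compare spiked negatives with spiked water. If they trail by over three cycles, I'll split stools and, under the hood, wash one 100 mg portion in 1 mL of 2:1 chloroform:methanol, extracting its dried solids. That typically regains three to four cycles without losing positives. It is only a partial fix, so every negative still gets a spike. I'll switch if the lag shrinks and known positives come up no later.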